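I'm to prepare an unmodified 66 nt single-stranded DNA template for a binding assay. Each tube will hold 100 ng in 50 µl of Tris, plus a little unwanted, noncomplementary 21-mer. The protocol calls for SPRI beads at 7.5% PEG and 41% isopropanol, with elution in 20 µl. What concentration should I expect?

I'll be discarding whatever fails to attach, and that costs yield whenever some of the wanted material is of a kind that attaches poorly. On these beads, that means short strands. At 41% isopropanol, recovery falls from about 80% at 58 nt to around 10% at 37 nt, so I need to see where my template lies.

At 66 nt it is above the steep part of the curve, and binds almost completely. Nearly all the 21-mer will stay in solution, which suits me.

I'll follow the protocol as written, with 87 µl of beads (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol, and discard the supernatant. I expect a little under 5 ng/µl.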